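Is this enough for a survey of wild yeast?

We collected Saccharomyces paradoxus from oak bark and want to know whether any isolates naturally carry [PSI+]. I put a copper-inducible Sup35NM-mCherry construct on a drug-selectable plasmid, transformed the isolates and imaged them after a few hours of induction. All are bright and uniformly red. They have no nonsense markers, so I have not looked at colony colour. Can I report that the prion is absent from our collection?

Not yet. In S. cerevisiae, strains that do carry [PSI+] usually look uniform with Sup35NM-mCherry. Proteolysis probably uses up the intact fusion and frees fluorescent pieces that cannot join aggregates. That mechanism is unproven, and your species may behave differently, but your isolates are undetermined until you show that your reporter can detect the prion.

1. Replace the tag with GFP, or with TagRFP-T if you need red. This change matters most. Removing PEP4 or PRB1, or adding MG132, does not rescue the mCherry version.
2. Put the new construct into known [PSI+] and [psi-][pin-] strains, ideally of your species. Controls from S. cerevisiae alone leave more resting on step 5.
3. Induce everything together, for example with 50 µM copper sulfate, for the shortest time that gives clear foci in the positive. If it stays uniform, you cannot interpret any negative.
4. Divide cells with foci by fluorescent cells counted, and compare each isolate with both controls. Tally rings and rods apart, as they suggest new aggregation in [psi-][PIN+] cells.
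5. Confirm your calls by looking for SDS-resistant Sup35 on a semi-denaturing agarose gel, which needs no nonsense marker.

To investigate the old construct, express it and the GFP version separately in both controls. Break the cells with glass beads in non-denaturing buffer, then add SDS buffer at room temperature, because boiling destroys fluorescence. Run SDS-PAGE and scan the entire gel for fluorescence. Aggregates remain in the wells, while monomers and fragments run in. If the positive has fainter wells and stronger fragment bands with mCherry than with GFP, cleavage is probably concealing aggregates.

A Western cannot replace that scan, since it does not tell you which fragments glow. Showing that your construct can induce [PSI+] is no substitute either, because the mCherry fusion can do so while still missing existing aggregates.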